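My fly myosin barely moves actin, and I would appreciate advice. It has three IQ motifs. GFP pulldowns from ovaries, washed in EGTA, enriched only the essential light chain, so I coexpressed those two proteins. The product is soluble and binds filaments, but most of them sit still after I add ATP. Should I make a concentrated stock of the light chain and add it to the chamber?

Test calmodulin before committing to that. Your beads kept the partner that dissociates most slowly. Calmodulin could be absent from them while still being needed on most of the neck in EGTA, and flooding those sites with essential chain could hold the speed down.

Split fresh lysate between 1 mM EGTA and 1 mM calcium, maintain those conditions through the washes, and include an IQ-deleted bait. Keep hits from either condition.

Even if calmodulin appears in neither, add it to your chambers at concentrations from zero to about 10 µM. Titrate essential chain too, both alone and with calmodulin, and score speed and the fraction of filaments moving. Recovery with calmodulin points to unfilled sites. If essential chain reverses the gain, omit it from the buffers. Coexpress all three proteins, purify with free calmodulin, and assay on calmodulin's plateau. Stay in EGTA for motility, since calcium can impair movement.

This behavior is not established for every myosin. Speed also cannot prove native composition, so check that recruitment in ovaries requires the IQ motifs.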